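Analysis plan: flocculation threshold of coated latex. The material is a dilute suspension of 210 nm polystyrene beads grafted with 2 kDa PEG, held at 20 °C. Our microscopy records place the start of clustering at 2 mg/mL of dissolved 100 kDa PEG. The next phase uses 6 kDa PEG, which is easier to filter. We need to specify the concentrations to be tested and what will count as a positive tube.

We will estimate onset as 40–50 times the long-chain mass concentration, or 80–100 mg/mL, with no further molecular-weight conversion. Hard-sphere and overlap scaling fall far short for short chains on grafted beads, so a series based on either would probably stay entirely dispersed. Using 300 mg/mL stock, we will test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Rapid sedimentation that reverses on dilution counts as positive. Because the factor rests on limited evidence, we will refine around the first positive tube, or extend upward if none appears.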